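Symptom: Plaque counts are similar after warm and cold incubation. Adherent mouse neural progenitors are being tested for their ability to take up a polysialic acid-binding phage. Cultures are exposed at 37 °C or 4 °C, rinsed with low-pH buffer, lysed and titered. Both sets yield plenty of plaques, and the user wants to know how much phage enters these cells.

Likely cause: Phage remains on the surface. Low pH can injure cells without dislodging it, and protease digestion gives only partial inactivation.

Remedy: Replace the acid with soluble polysialic acid, which competes for the phage. Incubate rinsed cultures in 1 mg/mL in medium at 37 °C for five minutes, renew twice, and wash five times with PBS. Titer lysed cells and identically processed intact cells, then deduct the intact count, which should be minor.

Check: Evidence comes from another cell type, so confirm that your cold cultures now fall to background.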